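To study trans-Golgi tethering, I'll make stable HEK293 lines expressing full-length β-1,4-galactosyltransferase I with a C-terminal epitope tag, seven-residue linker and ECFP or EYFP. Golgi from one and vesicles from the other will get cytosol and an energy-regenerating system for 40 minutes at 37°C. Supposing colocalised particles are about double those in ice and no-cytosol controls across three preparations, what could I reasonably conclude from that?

Galactosyltransferase I is a type II membrane protein, positioned mainly by its transmembrane segment and short N-terminal cytoplasmic tail. Could the fluorescent protein send it elsewhere? It would have to disturb those signals or the enzyme's folding, but you've kept the whole protein and put the tag on a linker at the far, lumenal end. I'd therefore expect it to mark trans-Golgi membranes and their vesicles, with the tag also out of reach of cytosolic tethers.

A reproducible doubling over both controls would then support cytosol-dependent, temperature-dependent tethering of enzyme-bearing vesicles to Golgi membranes. Your score counts particles that have become associated, including any that went on to dock or fuse.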